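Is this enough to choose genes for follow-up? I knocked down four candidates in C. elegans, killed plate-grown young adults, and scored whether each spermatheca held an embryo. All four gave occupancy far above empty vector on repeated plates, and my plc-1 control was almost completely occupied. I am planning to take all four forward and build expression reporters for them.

Yes, go ahead. The count becomes risky when a normal value is used to discard a gene. Such a knockdown may still fail transit in immobilized worms, perhaps because crawling had been helping embryos out, so it needs filming before rejection. All four of your candidates raised occupancy, and you are discarding none. Promoting genes is exactly what the count is good for, and you need no movies to justify the reporters. Describe the phenotype as increased occupancy, since both trapping and slow, successful passage can produce it.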